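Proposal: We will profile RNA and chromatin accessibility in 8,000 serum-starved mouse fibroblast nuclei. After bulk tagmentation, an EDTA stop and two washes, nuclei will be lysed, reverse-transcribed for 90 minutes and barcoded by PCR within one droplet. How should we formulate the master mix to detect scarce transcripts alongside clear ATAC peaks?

Review: A stopped reaction is entering a long incubation without its ingredients being fully removed. Such reactions can resume when conditions allow. The protein partners SpyCatcher and SpyTag apparently keep bonding in storage even after boiling in detergent, possibly because one refolds.

Your likely survivors are Tn5 and free adapters. Magnesium probably revives the enzyme as lysis exposes fresh DNA, while adapters prime unwanted amplification. Raising MgCl₂ from 2 to 4 mM recovers more RNA, but lowers the ATAC fraction of reads in peaks.

Use 4 mM, and before encapsulation add 1 µM unamplifiable decoy duplex to occupy Tn5 and 0.5 µM 3′-blocked oligonucleotide complementary to the adapter, all final in the droplet. This brings the fraction in peaks back near its 2 mM value without sacrificing RNA.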